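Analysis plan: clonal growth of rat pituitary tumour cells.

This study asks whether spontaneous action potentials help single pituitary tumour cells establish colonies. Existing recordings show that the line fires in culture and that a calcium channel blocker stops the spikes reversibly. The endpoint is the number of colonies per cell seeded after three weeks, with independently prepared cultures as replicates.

The usual first choice would be to treat for a day and plate without drug. However, release from silencing can provoke compensatory hyperactivity, turning intended inhibition into stimulation.

Our primary comparison will therefore be vehicle against blocker replenished for all three weeks, with silencing verified. A 24-hour exposure followed by washout will be analysed separately as possible stimulation, and an increase there will not count against a growth-promoting role for firing. Rebound is not established for this line or drug, so we will check by calcium imaging at several times after removal.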